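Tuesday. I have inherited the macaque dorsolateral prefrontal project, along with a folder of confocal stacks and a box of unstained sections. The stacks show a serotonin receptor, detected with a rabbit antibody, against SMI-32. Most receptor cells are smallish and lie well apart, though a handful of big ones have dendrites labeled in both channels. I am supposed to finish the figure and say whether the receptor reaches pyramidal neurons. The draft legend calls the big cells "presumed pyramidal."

I should change that legend to "large SMI-32-positive neurons of undetermined type" until I have checked their shape and run a second principal-cell marker. SMI-32 can pick up big multipolar cells that are probably interneurons. I do not know how common they are, but I only have a handful to explain, so even "presumed" claims too much. Size is no help, since bigger cells stain more strongly anyway.

I will start with the stacks, seeing whether unmistakable pyramids are receptor-negative and following each shared dendrite home. I need a pyramidal body and one main trunk heading for the pia. Several similar spokes count as multipolar, and stray fragments get no label.

Next I will stain spare sections for receptor and CaMKIIα. Choosing a mouse CaMKIIα antibody lets me keep the rabbit receptor protocol intact, which matters because fainter staining could conceal overlap.

If shape and marker both say pyramidal, so will I. If both go against it, I will write "multipolar neurons, probably interneurons," saving "GABAergic" for positive GAD67 staining. A split verdict stays unresolved.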